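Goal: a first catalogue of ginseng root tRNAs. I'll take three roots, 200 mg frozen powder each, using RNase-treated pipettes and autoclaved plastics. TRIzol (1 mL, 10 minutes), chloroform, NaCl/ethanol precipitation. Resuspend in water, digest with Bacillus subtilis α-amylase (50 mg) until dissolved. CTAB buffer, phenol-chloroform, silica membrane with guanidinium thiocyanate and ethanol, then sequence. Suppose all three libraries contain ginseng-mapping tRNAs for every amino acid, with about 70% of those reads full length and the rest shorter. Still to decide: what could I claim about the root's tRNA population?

The step I'd look at hardest is the amylase digestion. Your 200 mg of root might yield roughly tens of micrograms of RNA, including a few micrograms of tRNA, so 50 mg of enzyme preparation outweighs the tRNA about ten-thousandfold. Even ten parts per million of ribonuclease would be 0.5 µg, enough to cut RNA in water while the starch dissolves. Bacillus secretes ribonucleases, and clean plastics cannot protect against a reagent.

To defeat a catalogue, however, digestion would have to eliminate the readable molecules of many tRNAs. Folded tRNAs are comparatively resistant, and full coverage of the amino acids with 70% full-length reads in all three roots argues against wholesale destruction. It doesn't exclude partial nicking, especially as library preparation can overlook fragments. The shorter 30% could therefore be extraction damage, reverse transcriptase stops at modified bases or real fragments.

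The same mass imbalance matters for contamination, since 0.01% bacterial RNA would be 5 µg. Most Bacillus tRNAs should be distinguishable from ginseng sequences at full length, but short reads could be mistaken for plastid or mitochondrial ones. Mapping against both genomes together should largely settle that.

You can claim a first catalogue of tRNAs expressed in ginseng root, covering every amino acid, with entries supported by full-length reads across the three roots. Group identical gene copies together, and don't treat an undetected tRNA as absent or read counts as true abundance, because modifications and recovery bias them. Report 70% as a property of the libraries, without claiming that 30% of the root's tRNA exists as fragments. If you want to study those fragments, first carry an intact tRNA spike through the extraction with and without amylase, include an enzyme-only blank, and confirm candidates by northern blot of RNA prepared without amylase.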